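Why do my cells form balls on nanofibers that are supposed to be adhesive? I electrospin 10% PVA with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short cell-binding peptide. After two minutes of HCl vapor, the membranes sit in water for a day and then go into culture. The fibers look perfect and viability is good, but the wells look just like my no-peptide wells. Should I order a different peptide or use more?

Your peptide most likely left in the water bath. Acid curing makes the fibers water-stable without fixing the peptide inside them. Higher loading will not rescue this, and neither will a 1 M HCl soak.

Start a fresh batch, cure it promptly and keep it dry under vacuum. **Put it straight into 1 M NaOH for 12 hours at room temperature, before any water, buffer or medium.** Wear eye and skin protection. The order matters because base cannot recover peptide that has already gone.

Next, rinse with medium until the pH remains that of unused medium. Mount, expose to UV for 12 hours, and incubate in medium for 6 hours at 37 °C. Seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate.

Give your no-peptide controls the NaOH too. With peptide, expect better attachment after shaking (50 rpm, 10 minutes) and layers within two days.

These conditions have not been optimized. Do not assume they suit whole proteins, alkali-sensitive peptides or polyester fibers.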